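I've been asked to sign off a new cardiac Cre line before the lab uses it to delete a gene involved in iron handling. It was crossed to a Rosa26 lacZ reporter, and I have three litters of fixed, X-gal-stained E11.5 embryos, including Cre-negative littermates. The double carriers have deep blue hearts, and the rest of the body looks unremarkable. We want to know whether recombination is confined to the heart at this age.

Most people would start by turning the embryos under a stereomicroscope and approving the line if only the heart looked blue. I can't clear the liver that way. Its staining can be missed even in persuasive specimens, probably owing to its blood colour and its place just under the heart. That concern comes from enhancer reporters, but I am reading the same dye in the same anatomy. Unnoticed deletion in fetal liver could badly confuse an iron phenotype.

So I'll section double carriers from each litter, including the cleanest, with a Cre-negative control. Xylene can strip out the product, so I'll embed through graded ethanol and paraffin:alcohol mixtures into pure paraffin, and choose xylene-free dewaxing and mounting.

I need 5 µm sections that include both organs. Slides without counterstain will reveal the blue, while adjacent haematoxylin and eosin slides will identify the cells. Persisting heart stain will be my processing check. I'll look for intracellular liver signal on at least two sections per embryo, paying attention to sinusoidal erythroblasts. Until then, my record for liver will say "not detected in whole mount".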